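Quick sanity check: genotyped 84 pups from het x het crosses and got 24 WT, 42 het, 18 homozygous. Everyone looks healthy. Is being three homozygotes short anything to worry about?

No, that's a perfectly ordinary Mendelian result. You'd expect 21 WT, 42 het and 21 homozygous, and your counts give a chi-square of 0.86 with two degrees of freedom, so p is about 0.65. With 84 pups, the homozygote count has a standard deviation of about four, so being three short is well within chance.

This sample can't exclude a modest loss of homozygotes, but detecting one would take several hundred pups, and nothing here justifies breeding them for that purpose. You can report that homozygotes were viable and recovered at the expected Mendelian frequency, giving the counts and the age at genotyping.

Carry on as planned and keep a running tally as litters arrive. If you intend to maintain the line as homozygotes, test a pair or two for fertility first.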